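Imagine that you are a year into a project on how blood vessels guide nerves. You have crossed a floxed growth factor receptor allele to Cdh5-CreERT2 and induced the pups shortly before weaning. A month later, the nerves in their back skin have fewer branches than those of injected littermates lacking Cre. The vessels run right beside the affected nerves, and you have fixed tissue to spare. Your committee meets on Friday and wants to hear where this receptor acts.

Tell them that it is required in Cdh5-expressing cells, and that choosing between endothelium and perineurium will take another driver. Why so careful? The perineurium, the sleeve around a nerve bundle, also makes VE-cadherin, the product of Cdh5. It makes less than vessels do, but enough for recombination. You may have deleted the receptor in the nerve's own wrapping, and neither Cre-negative nor Cre-only mice would reveal that.

So begin by looking. Give a sensitive reporter line your exact tamoxifen regimen, since age and dose may change labeling. Cut thick sections, stain CD31 and neurofilament, and examine large bundles one confocal plane at a time. Fine endings mostly lack the sleeve. A labeled tube without CD31, containing axons and S100β-positive Schwann cells, is perineurium, however much it resembles a vessel.

Then ask whether that sleeve expresses your receptor and loses it. Sort by reporter, because selecting for CD31 throws away the cells you want. They carry Krt19, Slc2a1, Itgb4 and Perp, and lack Pecam1. You can relax if they, along with any labeled Schwann or mural cells, either never express the receptor or clearly retain it.

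If not, you come to the step that matters most. Delete the receptor with Krt19-CreERT, which hits perineurium but leaves skin vessels alone. It hits sparsely, so score branch points per labeled nerve structure, against controls that also carry the reporter. Compare animals at the same hair cycle stage, as innervation changes through the cycle. This driver targets follicles too, so confirm that they look and cycle normally.

If branches are lost again, you have support for a perineurial role. If nothing happens, deletion may have been too patchy, and crediting vessels still takes a driver shown to spare perineurium. Can the sleeve really influence branching? Losing Alk1 there can increase it, but that evidence is limited, and your receptor needs its own test.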